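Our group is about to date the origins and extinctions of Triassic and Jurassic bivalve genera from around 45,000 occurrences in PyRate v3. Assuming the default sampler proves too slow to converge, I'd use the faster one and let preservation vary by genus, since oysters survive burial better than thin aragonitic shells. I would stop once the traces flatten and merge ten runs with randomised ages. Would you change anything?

Yes, remove the variation by genus (-mG) when you use the Gibbs sampler. On some large bivalve datasets, that combination looks settled and then jumps, so flattening is a poor signal to stop. Gibbs alone yields practically the same preservation rates, origins and extinctions as Metropolis-Hastings.

View every trace from beginning to end, then superimpose the ten preservation curves. If they separate widely, repeat the outermost two with different seeds but the same ages, and withhold merging if the repeats conflict. Otherwise merge, acknowledging that the model treats oysters and fragile shells alike.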